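When does "not detected" mean "not typical"? Genome annotators recognize a bacterial enzyme by how well it scores against known examples. Set the bar high, and authentic but distant relatives go unnamed, making intact pathways appear broken.

Cell biologists who count mammary progenitors by the organoids they form have a similar problem. Some progenitors make clones too small to notice, so a population of modest growers seems to contain fewer of them. Either way, the mistakes fall on one kind of case.

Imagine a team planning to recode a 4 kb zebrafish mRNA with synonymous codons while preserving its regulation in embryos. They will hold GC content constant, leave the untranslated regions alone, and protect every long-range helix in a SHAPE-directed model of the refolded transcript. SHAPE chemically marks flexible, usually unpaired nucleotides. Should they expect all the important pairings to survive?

Protection here depends on passing one test, which leaves unconventional cases exposed. Escaping the chemical mark is the equivalent of a high score or a visible organoid. Pairings that are short-lived or need proteins are probably the ones overlooked, and recoding could destroy them, with codon choice taking the blame. The evidence is thin, so this is a risk to check.

The model portrays the RNA's dominant shape in a tube, and tweaking its settings may not expose other working contacts. The team should also fold the complete sequence without SHAPE data, and take the extra helices seriously even where strands are heavily marked or paired nearby. They should break and restore the likeliest by mutation, then protect those whose restoration rescues regulation.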